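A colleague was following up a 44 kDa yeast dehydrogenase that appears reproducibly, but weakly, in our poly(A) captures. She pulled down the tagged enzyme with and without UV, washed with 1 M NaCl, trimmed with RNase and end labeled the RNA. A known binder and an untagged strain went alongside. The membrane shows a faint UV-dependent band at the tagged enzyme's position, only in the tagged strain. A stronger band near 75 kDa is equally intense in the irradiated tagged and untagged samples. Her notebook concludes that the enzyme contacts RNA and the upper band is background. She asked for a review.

Most people would score the label at the expected mass and set the other band aside, as she did. Here that is correct.

That reading fails when a small fraction of the protein binds RNA well and migrates away from the rest, so that its label is mistaken for a contaminant. But label on such a form depends on the tag. Her 75 kDa band is just as strong in a strain with no tagged enzyme, so it comes from something the purification recovers anyway.

She can finish in the ordinary way.

1. Confirm that the known binder gave UV-dependent label, which shows that crosslinking and the kinase reaction worked.

2. Keep the image of the whole membrane, then probe that membrane for the tag, taking short and long exposures. Check that the faint radioactive band aligns with the enzyme.

3. Compare enzyme recovery with and without UV. A blank unirradiated lane is informative only if it contains a similar amount of protein.

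4. Measure radioactivity at the enzyme's position and subtract the signal at the same position in the untagged lane. Divide the remainder by the enzyme's tag signal from an unsaturated exposure. Leave the 75 kDa band out of the calculation.

5. Repeat with an independent culture, and show the untagged lane in the figure so that readers can see why the upper band was dismissed.

Her report should not turn a faint band into a claim of low affinity, because intensity also depends on how efficiently the RNA is crosslinked and labeled. Provided the routine checks hold, her conclusion stands: the enzyme crosslinks to RNA at its expected size. The upper band gives her no reason to start cleavage tests or a search for a modified form.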